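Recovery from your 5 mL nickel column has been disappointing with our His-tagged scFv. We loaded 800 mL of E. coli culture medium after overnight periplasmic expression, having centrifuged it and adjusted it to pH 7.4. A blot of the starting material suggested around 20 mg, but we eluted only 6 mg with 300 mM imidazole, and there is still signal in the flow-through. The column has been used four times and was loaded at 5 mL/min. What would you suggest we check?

The most likely cause is the culture medium itself. Spent medium contains components that compete with the His tag or strip nickel, and 800 mL is 160 column volumes of it. A 20 mg load is well within capacity, and 5 mL/min is a normal flow rate. Check whether the resin has faded from blue-green towards white, and whether the flow-through holds a substantial share of the product, by blotting dilutions of load, flow-through, wash and eluate together.

For the next run, strip the column with 50 mM EDTA, rinse thoroughly, recharge with 0.1 M nickel sulfate and re-equilibrate, provided your resin is the rechargeable type. Concentrate and diafilter the medium on a 10 kDa membrane into 20 mM sodium phosphate, 500 mM NaCl, pH 7.4, with no more than 10 mM imidazole. Filter it and load at 2 to 3 mL/min. Without tangential flow equipment, ammonium sulfate precipitation at about 70% saturation followed by dialysis is an alternative. For regular direct loading, a strip-resistant nickel resin is more convenient.

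The quickest test is to dialyse 10 mL of saved flow-through and mix it with a little fresh resin, alongside an untreated portion. If only the dialysed sample binds, the medium is responsible. If both bind, the column was depleted or fouled, or contact time was too short. If neither does, the tag is probably clipped or hidden. Signal with an anti-His antibody points to a hidden tag, while signal only with an scFv-specific reagent points to clipping. Protein L can bypass either problem if your scFv has a compatible kappa domain, and cation exchange is another option.

If the flow-through accounts for little of the loss, check the wash and lower its imidazole if needed, then try a 500 mM elution. Blots can also easily be out by twofold, so compare against your purified scFv before assuming 14 mg is missing. Keep the flow-through cold, as you may well recover more after buffer exchange.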